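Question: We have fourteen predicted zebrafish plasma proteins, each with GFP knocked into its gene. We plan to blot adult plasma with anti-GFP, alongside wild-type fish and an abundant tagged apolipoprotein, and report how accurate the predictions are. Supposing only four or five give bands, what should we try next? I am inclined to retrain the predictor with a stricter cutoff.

Best answer: You would be grading a list with a test whose own success rate is unknown. Whenever a test overlooks true cases, its failures get charged to the list, and one easy control cannot expose them. Your apolipoprotein could shine while other real plasma proteins stay invisible, probably through misfolding, tag loss or background. You might then retrain a good predictor.

In fly hemolymph, these blots can miss half or more of circulating proteins. I would suspect trouble in fish too, so measure the miss rate next. Take at least five established plasma proteins with similar knock-ins, covering your candidates' abundance, size and processing. Run them identically, adding an intracellular GFP line for leakage, and count every blank.

Multiply the fraction detected by fourteen. If it were 40%, even a perfect list would give only five or six bands. Don't rely on transcript levels to tell you which blanks are meaningful, and consider retraining only if the candidates fall well below the panel.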